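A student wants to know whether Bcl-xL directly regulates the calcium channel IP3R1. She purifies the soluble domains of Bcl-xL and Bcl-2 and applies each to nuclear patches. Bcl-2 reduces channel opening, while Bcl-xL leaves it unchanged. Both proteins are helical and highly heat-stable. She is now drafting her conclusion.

**What would a quick verdict of "no regulation" get wrong?** It could be a false negative. Limited evidence indicates that purified Bcl-xL needs its C-terminal membrane anchor to inhibit IP3R1, although purified Bcl-2 does not.

**What should she test instead?** She should compare full-length Bcl-xL with her truncation, first confirming the tail by intact mass because production can clip it.

**How should she establish that the protein works?** She should show that it suppresses Bax-driven dye release from liposomes at nanomolar concentrations. A folded, unusually stable protein can still fail there.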